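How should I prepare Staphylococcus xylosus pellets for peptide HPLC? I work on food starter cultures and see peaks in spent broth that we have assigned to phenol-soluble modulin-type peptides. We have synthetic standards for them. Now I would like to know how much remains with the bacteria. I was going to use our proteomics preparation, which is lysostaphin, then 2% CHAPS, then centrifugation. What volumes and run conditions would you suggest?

Skip the digestion and wash whole cells. With S. aureus, opening the cells before CHAPS extraction brings out more proteins but less modulin. These amphipathic peptides may cling to released proteins or lipids and leave with the debris. Your lysate could therefore miss peptide, so don't call it a total or subtract a wash from it. The cause is unproven and your species may differ, so treat this as a starting protocol.

1. Harvest 5 ml of overnight broth, keeping the medium for its own analysis.
2. Give the pellet 10 minutes of vortexing in 300 µl of 6 M guanidine hydrochloride. You can use 2% CHAPS, but water or concentrated salt won't do. Spin for 5 minutes at about 20,000g.
3. Dry the liquid, extract the residue with 1 ml of 40% acetonitrile, and spin again. Dry 800 µl of that, take it up in 300 µl of water, clarify, and inject 100 µl.
4. Use a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid, reading at 215 nm. Stay at 50% acetonitrile for about 32 minutes, then climb to 90% over 18 minutes. Your peptides may need a different hold.
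5. Get masses from matching N-formylated standards. Divide by 1.33 ml, the culture volume each injection represents, for extractable surface peptide per ml.

To check that the cells stayed whole, load equal cell equivalents of wash and lysate on SDS-PAGE. You should see fewer bands in the wash.

To find out whether lysis costs you peptide, divide one pellet into intact and digested portions, each with and without a known spike added before spinning. Set the detector range using the wash. Recovery is the spiked result minus the unspiked result, divided by the amount added. If peptide is missing, try extracting the debris with guanidine.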